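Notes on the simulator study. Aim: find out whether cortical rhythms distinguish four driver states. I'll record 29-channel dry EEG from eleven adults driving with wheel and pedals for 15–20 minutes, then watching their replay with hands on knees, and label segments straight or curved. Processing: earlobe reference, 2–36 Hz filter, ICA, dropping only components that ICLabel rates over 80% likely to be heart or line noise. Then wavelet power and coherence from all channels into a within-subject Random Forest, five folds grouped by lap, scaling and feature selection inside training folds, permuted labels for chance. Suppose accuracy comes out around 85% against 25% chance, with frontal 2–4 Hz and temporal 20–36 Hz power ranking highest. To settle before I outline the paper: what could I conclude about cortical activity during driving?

I could conclude very little about cortical activity. The result would show that the scalp recordings distinguish the four states, but eye and muscle signals could account for the performance.

My cleaning removes only heart and line noise components, so ocular and muscle components stay in. Frontal 2–4 Hz power is where blinks and eye movements appear, and temporal 20–36 Hz power is where jaw, scalp and neck muscle activity appears. Both can exceed the cortical signal in those bands, and both pass my filter.

They also track the labels. Steering involves more movement and tension than sitting with hands on knees, while curves change gaze and head position in both driving and replay. Dry electrodes add motion artefact, and a shared artefact can inflate coherence across channels. Grouped folds and permuted labels guard against leakage and chance, but say nothing about the signal's source.

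Before outlining the paper, I will remove eye and muscle components and rerun the classifier, then train another on the rejected components alone. High accuracy there would show that those components suffice. I will also add EOG, neck and jaw EMG, and head motion recording. A cortical claim would need effects that survive cleaning, hold when those measures are accounted for, and have plausible sources, such as central mu suppression during steering. Until then, the claim is driver-state classification from mixed physiological signals.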